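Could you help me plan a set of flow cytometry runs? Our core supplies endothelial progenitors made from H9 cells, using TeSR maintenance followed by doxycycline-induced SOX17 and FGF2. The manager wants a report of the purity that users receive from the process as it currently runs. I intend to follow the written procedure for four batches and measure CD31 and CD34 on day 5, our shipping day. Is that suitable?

Inducing directly from TeSR is the routine approach, and its drawback is lower purity: H9 cells given several passages in E8 first convert better, to around 90% CD31+CD34+. That matters when the aim is to make the purest cells. Your manager, however, wants to know what users currently receive, and E8 batches would describe a product they are not getting. Keep TeSR, run your four batches as written, and report each day 5 double-positive percentage along with the mean and range.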